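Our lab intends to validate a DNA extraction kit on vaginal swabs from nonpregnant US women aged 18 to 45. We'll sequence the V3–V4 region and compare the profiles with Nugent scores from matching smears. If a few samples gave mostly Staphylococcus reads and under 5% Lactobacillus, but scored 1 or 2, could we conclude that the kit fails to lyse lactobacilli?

You are treating one method as the answer key for another, including on specimens outside its original purpose. Two sound methods can disagree there, particularly when one reports proportions and the other counts cells. The Nugent rules were not written for staphylococcal communities. They suggest 4–6 when lactobacilli are missing, so a lower score looks like proof of lost DNA, and you could reject a perfectly good kit.

In practice, 0–3 is the most common result for communities dominated by Staphylococcus or Enterococcus. Nobody has established why, but it means that your supposed result would not by itself show a lysis failure.

Assign each profile to a fixed reference subtype and judge its smear against what that subtype usually scores. For these two, enter 0–3 as the expectation, allowing for some higher slides. Before blaming either method, re-examine the apparently conflicting smears and record rods and cocci separately. Test lysis directly with a mock community containing a known proportion of Lactobacillus cells.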